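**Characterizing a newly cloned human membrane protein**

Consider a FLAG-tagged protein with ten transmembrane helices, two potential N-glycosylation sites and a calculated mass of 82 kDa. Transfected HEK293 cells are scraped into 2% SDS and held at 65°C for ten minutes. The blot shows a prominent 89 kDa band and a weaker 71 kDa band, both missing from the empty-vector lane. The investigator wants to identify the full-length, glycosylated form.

The weaker band is a serious candidate. Multipass proteins bind SDS atypically and can migrate below their calculated mass with their glycans attached. Moreover, this lysis procedure can aggregate most of the protein into a distinct band about one quarter higher. The decisive step is therefore a comparison of preparations.

1. Break cells by freeze-thawing with protease inhibitors, and sediment membranes for 30 minutes at 100,000 g and 4°C.
2. Extract overnight at 4°C with 1% dodecyl maltoside in buffered saline plus inhibitors, then recentrifuge.
3. Denature the supernatant overnight in reducing SDS sample buffer at room temperature.
4. Load it next to the heated lysate. If harsh treatment strengthens the 89 kDa band while depleting the 71 kDa band, the former is probably aggregate. If nothing changes, modification remains plausible.
5. Hold some mild extract at 37°C for 0 to 2.5 hours. Aggregates should accumulate.

Only then apply Endo H and PNGase F to gentle extract denatured at 37°C, including a mock digest to reveal aggregation during incubation. Aggregates can carry glycans, so a shift alone cannot identify the monomer. Confirm its length by mass spectrometry or antibodies to both termini.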